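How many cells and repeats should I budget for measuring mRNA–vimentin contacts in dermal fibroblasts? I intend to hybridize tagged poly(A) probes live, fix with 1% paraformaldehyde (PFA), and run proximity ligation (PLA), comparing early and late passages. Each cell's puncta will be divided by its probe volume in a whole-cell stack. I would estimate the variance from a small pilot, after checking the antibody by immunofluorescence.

**Best answer:** The obvious concern is that cells take up unequal amounts of probe, but dividing by probe volume already allows for that.

I would look instead at the gap between what you validate and what you count. You check one component's visibility, then measure a reaction that needs two components together. Sample preparation can depress that reaction and leave the check looking fine. Replication then gives an ever more precise estimate of a depressed value.

In your plan, PFA can lower the puncta count while leaving both vimentin staining and probe volume unchanged, so normalization won't correct it. Epitope masking or interference with the reaction may be responsible, but nobody has established which, if either. Your pilot would set the sample size for a needlessly weak assay, and a modest passage effect could be missed.

Settle fixation before doing the power calculation. With hybridization already complete, the protein should govern the choice, and for vimentin, methanol followed by acetone gives more PLA signal with no detectable drop in probe signal. Use 10 minutes and 2 minutes respectively, conventionally at −20 °C.

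Make your pilot a comparison of this against PFA, with about 30 cells each, and run it twice. For both fixatives include untagged probes, which should give about 0.2% overlap or less between probe and PLA signal. Also include cells given 6 mM acrylamide for 4 hours, which should nearly abolish the puncta. Pick the method with the most specific PLA signal that retains RNA and filaments, and calculate your numbers from its variance.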